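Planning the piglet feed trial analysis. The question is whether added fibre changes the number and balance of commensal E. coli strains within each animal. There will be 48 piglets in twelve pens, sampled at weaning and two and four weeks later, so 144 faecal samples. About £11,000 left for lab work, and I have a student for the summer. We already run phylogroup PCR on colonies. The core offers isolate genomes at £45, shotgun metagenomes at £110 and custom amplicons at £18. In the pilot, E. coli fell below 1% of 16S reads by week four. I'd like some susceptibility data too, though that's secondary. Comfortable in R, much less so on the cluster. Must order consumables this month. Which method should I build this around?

I'd build it around amplicon sequencing of a variable E. coli gene, such as gnd, from MacConkey plate sweeps. That gives richness and evenness for all 144 samples for £2,592. Metagenomes would cost £15,840 and cover E. coli poorly by week four.

About 80 isolate genomes (£3,600) would show how often different strains share an allele, leaving roughly £4,800 for consumables, repeats and disc susceptibility testing.

The student can sweep several hundred colonies per sample, freezing the sweep and five single colonies in glycerol. Before ordering, I'd confirm the core's read length and trial a known strain mixture. If resolution disappoints, the fallback is phylogroup PCR plus rep-PCR on 20 colonies per sample.

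Analysis stays in R, using DADA2 and mixed models with piglet nested within pen, since the twelve pens are the replicates for diet.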